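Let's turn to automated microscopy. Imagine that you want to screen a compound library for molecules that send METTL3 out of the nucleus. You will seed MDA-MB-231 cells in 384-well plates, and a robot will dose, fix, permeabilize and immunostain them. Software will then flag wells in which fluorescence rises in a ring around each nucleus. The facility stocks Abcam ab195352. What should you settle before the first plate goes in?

Run the screen with Proteintech 15073-1-AP at 1:100. Your hits are defined by cytoplasmic signal, and that is just what the stocked antibody fails to deliver. In cultured cells fixed with paraformaldehyde and permeabilized with Triton, ab195352 lights up nuclei and shows little or nothing of the METTL3 outside them. An active compound could leave your ring as dark as vehicle does.

Now, you may object that ab195352 passes knockdown validation, and even finds cytoplasmic METTL3 on a western. Both are true. But knockdown tells you that what you see is METTL3. It doesn't tell you that you see all of it, and imaging a million cells won't supply the missing signal.

So give each plate positive-control wells treated for 24 hours with 5 mM aspirin plus 3 mM nicotinamide, which shifts METTL3 toward the cytoplasm in this line. Follow up your hits by blotting nuclear and cytoplasmic fractions and, where you can, by staining Myc-tagged METTL3 through its tag. Advance the compounds whose shift holds up.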